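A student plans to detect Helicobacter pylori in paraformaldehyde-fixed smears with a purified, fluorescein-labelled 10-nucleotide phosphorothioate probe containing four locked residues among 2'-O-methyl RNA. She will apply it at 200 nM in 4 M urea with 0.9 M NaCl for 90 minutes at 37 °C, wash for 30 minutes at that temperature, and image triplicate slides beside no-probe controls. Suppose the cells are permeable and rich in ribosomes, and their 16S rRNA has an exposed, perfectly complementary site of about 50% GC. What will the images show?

My first question is whether a probe only ten nucleotides long can stay bound in 4 M urea at 37 °C. An ordinary DNA 10-mer would struggle, but 2'-O-methyl RNA pairs strongly with RNA, and each locked residue adds several degrees of stability. The phosphorothioate linkages take back roughly half a degree to a degree each, and the urea perhaps ten degrees overall. With 50% GC and 0.9 M salt, my rough estimate still puts melting in the 50s or 60s Celsius. The penalties would have to be some 15 to 20 degrees worse to threaten binding, which seems unlikely. Ninety minutes at 200 nM is ample for an exposed site, and a duplex that stable should largely survive an ordinary wash at 37 °C.

I also wonder about phosphorothioates sticking to proteins, which could give fluorescence without hybridization. That tendency grows with length, however, and this probe is short, purified, applied in high salt and urea, and then washed. It may add some haze, but I would not expect that to rival the signal from hundreds to thousands of ribosomes concentrated in each small cell. The no-probe slides measure only autofluorescence, so a scrambled probe of the same chemistry would be the way to measure this contribution.

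I expect the images to show clearly green fluorescent H. pylori, appearing as curved or spiral rods with signal throughout the cytoplasm, along with any coccoid forms present. The three probed slides should look similar, with some variation in brightness between cells, while the no-probe controls should be dark or only faintly autofluorescent at the same exposure. With the usual neutral to mildly alkaline antifade mountant for fluorescein, the procedure should work as planned.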